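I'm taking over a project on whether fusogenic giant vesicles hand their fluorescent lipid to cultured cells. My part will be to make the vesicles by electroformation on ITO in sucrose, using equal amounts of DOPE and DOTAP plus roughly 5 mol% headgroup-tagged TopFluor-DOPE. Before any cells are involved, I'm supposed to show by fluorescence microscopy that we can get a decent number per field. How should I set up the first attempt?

Run the chamber at 3 ± 1 °C for three hours with a raised AC amplitude, starting with the very first attempt. That is my plan, because this composition produces no GUVs under standard DOPC conditions. Cleaner electrodes and a stronger, faster field won't rescue a warm run either, as they leave just a few nonsedimenting multivesicular objects.

The dye may encourage nonlamellar connections that hold warm bilayers together, but that is unproven, so I'll steer by yield.

I'll put 15 µL of roughly 1 mg/mL lipid on nitrogen-plasma-cleaned ITO, give it 15 minutes of vacuum, and close the chamber with a 1 mm spacer and 150 mM sucrose. The frequency goes above our DOPC value too. After the cold swell, I'll count in matched glucose over avidin-coated glass, following 30 minutes at 20 °C. Bright rings and motionless outlines will be normal.

If we later switch to DiI or chain-labeled TopFluor, I'd start those cold by default as well. For now, sparse fields will mean another cold run at the next amplitude up.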